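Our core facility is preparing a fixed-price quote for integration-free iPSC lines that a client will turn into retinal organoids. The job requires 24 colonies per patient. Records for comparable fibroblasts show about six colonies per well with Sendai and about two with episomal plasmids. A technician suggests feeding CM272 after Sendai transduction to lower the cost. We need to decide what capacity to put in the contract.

Quote for Sendai without CM272, and base capacity on the untreated records.

**Question 1. How much capacity does that require?**

Divide the target by the yield per well. That gives 24 ÷ 6 = 4 wells per patient, before the facility's usual contingency.

**Question 2. Why not include the drug and double the wells as insurance?**

Doubling covers a partial loss, whereas this pairing can reduce the yield to zero. CM272 turns on interferon response genes, which probably suppress Sendai's replicating RNA genome. With the source of reprogramming factors gone, the drug has nothing to enhance in any well. Support for this warning is limited and the cause is unconfirmed, so any test belongs outside the contract, in a few treated and vehicle wells.

**Question 3. Could the client benefit from the drug by another route?**

Yes, it can be given after episomal transfection, starting at 200 nM for 48 hours. However, even tripling two colonies would only match the facility's Sendai yield. Confirm that gain locally before offering a price on it.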